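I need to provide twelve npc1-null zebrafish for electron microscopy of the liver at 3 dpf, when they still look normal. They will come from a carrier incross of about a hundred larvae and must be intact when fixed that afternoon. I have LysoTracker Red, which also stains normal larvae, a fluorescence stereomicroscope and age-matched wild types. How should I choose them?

Since my marker labels both classes, its presence can't identify either, and I have to decide when to compare them. Groups that begin almost equally bright can become easy to separate if one loses its signal more slowly.

Choosing too soon here would let in siblings, and I could spend days sectioning healthy livers and conclude that early damage is inconsistent.

These mutants happen to be distinguished by retention, probably because their lysosomal compartment is enlarged, whereas fresh staining barely sets them apart. I will stain for an hour at 1 µM, rinse three times, and allow two hours in dye-free egg water, in darkness at 28.5°C. When identically treated wild types have faded, I should find about 25 larvae with olfactory placodes still bright, and I will fix twelve of those.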